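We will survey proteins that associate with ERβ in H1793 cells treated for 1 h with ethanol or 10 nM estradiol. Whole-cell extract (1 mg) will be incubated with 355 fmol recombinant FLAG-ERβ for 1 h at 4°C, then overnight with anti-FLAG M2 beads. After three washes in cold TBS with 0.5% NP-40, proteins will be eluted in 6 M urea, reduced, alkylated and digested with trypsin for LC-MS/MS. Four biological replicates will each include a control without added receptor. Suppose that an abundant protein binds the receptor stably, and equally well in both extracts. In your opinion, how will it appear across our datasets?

Anti-FLAG beads capture the added receptor together with its partners, while the no-receptor controls reveal what sticks to the beads and antibody. A stable interaction should survive three cold, mild washes, and urea will release the partner for digestion. The bait is modest, roughly 20 ng, but even a tenth of it occupied would supply about 35 fmol of partner, ordinarily enough for LC-MS/MS.

The protein should therefore appear in both the ethanol and estradiol pull-downs across the four replicates, with an intensity ratio near one. Its abundance may leave some signal in the controls, but it should be enriched above them. You would classify it as a shared, estradiol-independent ERβ partner.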